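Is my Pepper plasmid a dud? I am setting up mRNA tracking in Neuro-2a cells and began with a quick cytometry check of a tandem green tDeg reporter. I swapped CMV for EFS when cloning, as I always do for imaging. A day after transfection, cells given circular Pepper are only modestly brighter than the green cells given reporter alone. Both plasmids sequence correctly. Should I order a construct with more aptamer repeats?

Hold off on the order, because the clue is that reporter alone is green. A tDeg fusion goes dark only if the cell destroys it about as fast as it is made. EFS, despite being gentler than CMV, can apparently exceed that rate, and extra repeats will not clear the background in your control.

As a rough guide for transient HEK293T work, EFS gives a bright control and a twofold response, UbC gives tenfold, and miniCMV gives sixfold because very low expression limits signal. That guidance is thinly supported and may shift in Neuro-2a cells.

Make UbC and miniCMV versions and run all three with and without Pepper at your imaging time, with similar aptamer expression throughout. For each, divide the mean fluorescence with Pepper by the mean without, and say whether autofluorescence was subtracted. Use the best ratio that leaves the control almost dark and the positives easy to see.

Also compare an untagged reporter under the same promoter. It should be about ten times brighter than the tDeg version without Pepper. If glow persists, check transcript levels by qRT-PCR and go weaker.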